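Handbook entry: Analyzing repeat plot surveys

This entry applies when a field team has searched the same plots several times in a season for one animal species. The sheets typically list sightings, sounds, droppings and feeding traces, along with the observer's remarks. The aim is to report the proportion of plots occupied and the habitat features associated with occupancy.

1. Record each sign separately as zero or one, because signs differ in reliability.
2. Mark individual observations as ambiguous or unambiguous, because one sign can yield both. Demonstrably fresh droppings may confirm presence, whereas a call may originate outside the plot.
3. Fit P(sign s recorded) = z·p_s + (1−z)·f_s, where z indicates occupancy and p_s and f_s are true and false detection probabilities. Omitting f tends to inflate occupancy.
4. Set f = 0 for unambiguous observations only, because confirmed plots let the model tell the rates apart.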